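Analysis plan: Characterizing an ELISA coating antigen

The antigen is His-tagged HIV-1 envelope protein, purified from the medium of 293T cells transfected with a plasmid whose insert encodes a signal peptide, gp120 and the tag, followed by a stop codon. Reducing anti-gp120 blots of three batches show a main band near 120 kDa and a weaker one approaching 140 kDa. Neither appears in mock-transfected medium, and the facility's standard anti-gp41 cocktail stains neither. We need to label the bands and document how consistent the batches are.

The coding sequence ends before gp41 begins, so these cells cannot make gp160. Both bands can be read in the ordinary way, as forms of gp120 that most likely differ in glycosylation.

A similar doublet needs more care when cells express full-length Env. Uncleaved gp160 can then run near 140 kDa and go undetected by an anti-gp41 cocktail, even one that stains free gp41 strongly. In that setting, the upper band is treated as probable precursor and tested with an antibody to the membrane-proximal external region of gp41. Our construct lacks that region along with the rest of gp41, so the blank cocktail blot is expected and the extra antibody would add nothing.

The analysis will proceed as follows.

1. We will measure the protein concentration of each batch and run equal amounts on one reducing gel, beside markers and the mock control. A twofold dilution series will establish the range in which signal is proportional to load.

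2. We will probe with anti-gp120, choose an unsaturated exposure and subtract local background from each band.

3. We will add the two intensities to obtain total gp120 signal and express it relative to the first batch. The ratio upper/(upper + lower) will describe the share of the slower form, with no implication about cleavage.

4. As a routine glycoprotein identity check, we will digest a denatured, reduced aliquot with PNGase F. The bands should converge near 60 kDa. If they do not, we will first check that digestion was complete.

5. We will repeat the blot on another day and judge differences between batches against the variation between runs.

Provided the bands converge, the batch record will describe the antigen as recombinant gp120 with two resolved glycoform populations. Plates will be coated according to total protein concentration, with both bands counted as antigen.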